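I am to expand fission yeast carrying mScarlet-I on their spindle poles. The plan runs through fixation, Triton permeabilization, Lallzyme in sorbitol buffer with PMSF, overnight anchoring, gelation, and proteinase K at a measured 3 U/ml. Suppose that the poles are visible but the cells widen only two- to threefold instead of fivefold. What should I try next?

I would be blocking an activity in one step while rationing the same activity in another. When the deliberate dose is barely enough, an impurity upstream may be making up the balance, and suppressing it leaves the job unfinished.

Here the rationed enzyme is proteinase K, and the impurity is Lallzyme's weak protease, which probably helps loosen the fixed cell. PMSF would remove that help. I could easily blame the gel and waste a week remaking monomer.

So I'll first drop the PMSF, giving Lallzyme two hours at 30°C and keeping proteinase K unchanged. To protect the tag, I'll skip the Triton before wall digestion, since Lallzyme costs little signal in unpermeabilized cells, and add 0.05% fresh glutathione to the gel to scavenge radicals. Then I'll check whether cell width and nuclear diameter both increase about fivefold.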